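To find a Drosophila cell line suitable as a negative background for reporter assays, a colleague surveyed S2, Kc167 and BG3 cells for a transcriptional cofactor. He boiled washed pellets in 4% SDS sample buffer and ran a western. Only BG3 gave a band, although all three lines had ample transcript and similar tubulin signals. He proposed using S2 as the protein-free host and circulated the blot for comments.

The survey does not yet justify that choice. Boiling in SDS can recover a target incompletely, so a weak expresser may pass for a negative host. Similar tubulin bands say nothing about how much cofactor was extracted.

He should prepare two equal pellets from each line, including BG3, and lyse one in his current buffer and one in the same buffer containing 300 mM NaCl. After identical sonication and heating, equal cell equivalents belong on one membrane. He should measure entire bands below saturation, relative to tubulin, because salty lanes may change shape.

Salt can uncover weak RGC-32 expression in human B cells, but that is qualitative evidence for one protein, and only his own paired samples can show whether it helps in flies. If S2 reproducibly gains a band that RNAi depletes, it expresses the cofactor, and all candidate hosts should be reassessed with salt. If the buffers perform alike, he can keep the original and describe the cofactor as undetectable in the conditions he tried.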